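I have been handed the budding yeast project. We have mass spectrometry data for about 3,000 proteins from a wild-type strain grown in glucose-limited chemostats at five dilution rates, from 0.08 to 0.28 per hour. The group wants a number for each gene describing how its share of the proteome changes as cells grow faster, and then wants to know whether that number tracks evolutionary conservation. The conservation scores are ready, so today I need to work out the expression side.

Fitting our five points would be quick, but the slopes would carry our measurement errors and the peculiarities of glucose limitation. Many could change sign in another laboratory, enough to bury or invert a relationship with conservation.

So my main job is finding more data. I want every wild-type, steady-state yeast dataset covering at least a twofold range of growth rates, ideally dozens of conditions altogether. After matching gene names and converting to copy fractions, I will regress ln(fraction) on growth rate within each dataset, using at least three conditions per gene. A pooled fit could mistake laboratory offsets for growth effects. Genes present in most datasets get Σ(k/SE²)/Σ(1/SE²), where k is each slope and SE its standard error. I must check that no small dataset dominates through accidentally tiny errors.

Then I will rebuild everything from about 100 random subsets of conditions at each of several sizes. If the correlation with conservation is still strengthening at full size, I am probably underestimating it. The answer will describe yeast averaged over environments.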